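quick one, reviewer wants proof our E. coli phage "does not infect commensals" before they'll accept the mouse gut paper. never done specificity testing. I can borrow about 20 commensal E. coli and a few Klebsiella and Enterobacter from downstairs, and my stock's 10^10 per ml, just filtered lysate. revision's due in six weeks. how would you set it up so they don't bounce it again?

Run efficiency of plating on the whole panel, since neat spots alone invite another rejection. At 10^10 per ml, crude lysate can clear lawns without infecting, through lysis from without or carried-over colicins.

Mix 100 µl of each culture into 4 ml of 0.5% top agar, spot 10 µl of tenfold dilutions from neat to 10^-8 and incubate overnight at 37°C. Do three independent runs, each with your usual host, buffer and a filtered phage-free host culture as controls. Report each titre relative to the host. No plaques from neat stock puts efficiency below about 10^-8.

For anything that clears without plaques, add about 10^5 PFU/ml to a growing broth culture and titre on your usual host at 0, 6 and 24 hours, alongside phage in broth alone. No increase argues against productive infection. Your filtered lysate is fine for all this, and it should take two to three weeks.

Ask downstairs for phylogroups or sequence types to show that the panel is diverse, and add E. coli from your own mice if they carry any, as those matter most. Some commensals may well be susceptible, in which case report them and narrow the claim. Otherwise write "no productive infection was detected in the commensal strains tested", with every strain and the detection limit in a supplementary table.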